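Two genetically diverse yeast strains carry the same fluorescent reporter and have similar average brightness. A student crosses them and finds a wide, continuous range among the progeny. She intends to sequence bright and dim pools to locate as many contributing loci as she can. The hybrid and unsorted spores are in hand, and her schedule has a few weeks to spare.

Question 1: Why might sorting these spores repeatedly miss many loci?

Answer: A single meiosis leaves long parental blocks intact. Increasing and decreasing alleles within a block offset each other, and selection sees only what remains. Repeated sorts mainly amplify signals that are already exposed.

Question 2: How should she spend the spare weeks?

Answer: She should put large, unselected populations through two more cycles of random mating and sporulation, separating neighbors and improving resolution. Only then should she collect over a million haploids of one mating type and sort about 100,000 from each size-corrected 5% tail. Two further sorts help with small effects, but meioses take priority.

Question 3: How can she tell whether it worked?

Answer: She should sequence the pools and compute G = 2Σ O ln(O/E) from observed and expected allele counts, signed by frequency difference and tricube-smoothed over 40 kb. Controls from before and after a fluorescence-blind sort estimate how many maxima and minima are false. Because results differ between labs, she should compare against her one-meiosis spores and test whether an independent replicate overlaps her peaks more than permuted positions do.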